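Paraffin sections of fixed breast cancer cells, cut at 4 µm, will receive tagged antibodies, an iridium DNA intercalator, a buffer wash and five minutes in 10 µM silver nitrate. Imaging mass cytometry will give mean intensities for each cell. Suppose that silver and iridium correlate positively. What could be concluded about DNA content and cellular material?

Model answer: The two measurements come from stains applied to one specimen. An instrument may distinguish two stains perfectly while the stains themselves settle into common deposits. Each deposit raises both readings, producing a correlation without any biological link.

Here, cells lying under such deposits would seem rich in both DNA and stainable material. The correlation would be pushed upward, so it cannot show that the two vary together.

Specifically, silver nitrate applied after an iridium intercalator can form flakes containing both metals, even at 10 µM, by an unknown mechanism. Overlay the channels to look for them. Deleting the silver data would leave false iridium behind, so stain fresh sections without silver. Outline the cells with an average of scaled cytoplasmic and membrane channels, and confirm that iridium follows an independent nuclear marker such as histone H3.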